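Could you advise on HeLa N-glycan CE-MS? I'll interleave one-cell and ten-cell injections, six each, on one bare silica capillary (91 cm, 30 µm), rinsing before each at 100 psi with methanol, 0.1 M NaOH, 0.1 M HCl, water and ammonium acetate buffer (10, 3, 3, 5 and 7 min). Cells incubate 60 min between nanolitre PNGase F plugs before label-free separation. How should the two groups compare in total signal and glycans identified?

I start from the amount of substrate. Ten cells offer about ten times as much accessible glycoprotein as one, and at these tiny amounts I would not expect the electrospray or detector to saturate. If the comparison still came out wrong despite clean-looking runs, where would I look?

My first suspect would be carryover, because interleaving puts single cells after ten-cell runs. A 10% carryover would roughly double the one-cell signal. However, released glycans are very soluble, and the methanol, alkali and acid should clear cell debris. At 100 psi, I estimate roughly one to two capillary volumes per minute, so your rinse supplies dozens of volumes. Carryover on that scale seems unlikely, and a blank with enzyme after a ten-cell run would confirm this.

Next I would consider the liquid entering with the cells. Residual serum or shed glycoprotein would give real glycan peaks that neither rinsing nor a water blank would reveal. It would have to rival one cell's contribution to compress the ratio badly, which is unlikely with freshly and thoroughly washed cells. An equal injection of cell-free suspension liquid would measure it.

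Finally, I wonder whether the enzyme reaches all ten cells equally. In an hour, a protein diffuses roughly a millimetre, and one nanolitre occupies about 1.4 mm of this capillary. A long cell plug or a clump could therefore digest less completely. That could trim the gain, but would hardly erase a tenfold difference in material, especially if you keep the plugs short and similar.

I therefore expect the ten-cell injections to give clearly more total signal, roughly five to ten times as much. They should also identify more glycans, though far fewer than ten times as many, because the abundant species are shared and the additions are minor ones crossing the detection limit. Single cells should show mostly a subset of those glycans, with greater variation between runs.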